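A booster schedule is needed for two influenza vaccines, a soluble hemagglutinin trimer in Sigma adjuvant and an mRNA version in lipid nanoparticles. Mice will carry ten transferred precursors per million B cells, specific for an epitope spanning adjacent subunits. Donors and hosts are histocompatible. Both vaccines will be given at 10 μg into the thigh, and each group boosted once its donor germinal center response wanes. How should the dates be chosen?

Rejection of donor cells is the obvious concern in a long experiment, but the matched strains answer it.

Less obviously, the schedule assumes that one method of delivery will start both responses. Different preparations work over different ranges, and a uniform treatment may leave one outside its range. Thus, in brain-injured newborn mice, a dose at which exendin-4 protects can make the related semaglutide seem worthless, probably because it lowers blood sugar too far.

The uniform treatment here is the thigh injection, and the protein is the candidate at risk. Soluble HIV Env apex trimer in Sigma adjuvant primes rare precursors very poorly by that route, although the same amount works intraperitoneally. Loss of trimer structure is a possible, unproven reason. Hemagglutinin may behave differently, but if it shares the problem, a response that never began could be mistaken for one that faded early, and the booster would be timed to nothing.

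Establish priming first, with an intraperitoneal protein group. Mix 10 μg in 100 μL of PBS with an equal volume of adjuvant for at least 25 minutes, and inject the whole amount. Sample spleens on days 8, 13 and 42. Treat intramuscular protein as an extra control, sampling its inguinal nodes as for mRNA. Then set the protein's booster date from the time course of a route that demonstrably recruits epitope-specific donor cells.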